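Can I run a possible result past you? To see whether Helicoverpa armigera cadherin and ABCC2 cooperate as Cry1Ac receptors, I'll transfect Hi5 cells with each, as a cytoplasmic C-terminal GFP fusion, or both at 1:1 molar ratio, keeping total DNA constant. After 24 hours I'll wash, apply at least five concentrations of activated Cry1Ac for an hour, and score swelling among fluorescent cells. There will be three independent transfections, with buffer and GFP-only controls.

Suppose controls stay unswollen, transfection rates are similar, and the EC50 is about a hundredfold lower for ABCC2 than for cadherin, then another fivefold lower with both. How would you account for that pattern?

A useful starting point is what two independent receptors would give. If the ABCC2 EC50 is set at 1, cadherin's is 100 and the combination's is 0.2. On a rough additive model, cadherin contributes only about 1% of ABCC2's activity. Holding total DNA constant also roughly halves each receptor plasmid, unless the single transfections are padded with empty vector. Independent action therefore predicts an EC50 of about 1–2, which is five to ten times the supposed value.

Expression differences could contribute, because similar transfection rates do not guarantee equal surface receptor density. To explain the whole shift, however, ABCC2 would need roughly fivefold more surface protein, assuming proportional sensitivity, from the same amount of plasmid or less. That is unlikely. The shared GFP label also means that some fluorescent cells may express only one receptor, but co-delivered plasmids usually enter together, and such cells would dilute the enhancement.

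The tags could alter function or encourage association. They lie on the cytoplasmic side, away from toxin binding, and the same fusions work individually. GFP self-association is weak, roughly in the 0.1 mM range, and although membrane confinement favours it, it is a poor explanation for a fivefold gain in toxin sensitivity. The tags may affect absolute EC50 values without being likely to create this pattern.

The best account is that ABCC2 is an efficient receptor alone, cadherin is a weak one, and together they act synergistically. Plausibly, cadherin captures toxin and promotes its oligomerisation, while ABCC2 drives membrane insertion and pore formation. Cadherin would then achieve little alone but supply ABCC2 with insertion-ready toxin at lower concentrations. The result supports functional cooperation, although it does not establish that sequence or a physical complex between the receptors.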